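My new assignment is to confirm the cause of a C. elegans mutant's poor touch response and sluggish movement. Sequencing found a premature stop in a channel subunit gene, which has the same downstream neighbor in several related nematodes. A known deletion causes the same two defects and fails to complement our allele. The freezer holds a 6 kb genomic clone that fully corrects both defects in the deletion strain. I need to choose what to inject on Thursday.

The 6 kb clone already rescues both defects in a deletion mutant, so it carries enough regulatory DNA for my assays. I would reach for overlapping fosmids with long flanks if rescue were incomplete or our lesion were a noncoding change outside the gene. Neither applies, and a conserved neighbor is too weak a hint to outweigh working rescue. I will inject the freezer clone with a fluorescent marker, then score touch and movement in at least three lines, three times each, against marker-only controls.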